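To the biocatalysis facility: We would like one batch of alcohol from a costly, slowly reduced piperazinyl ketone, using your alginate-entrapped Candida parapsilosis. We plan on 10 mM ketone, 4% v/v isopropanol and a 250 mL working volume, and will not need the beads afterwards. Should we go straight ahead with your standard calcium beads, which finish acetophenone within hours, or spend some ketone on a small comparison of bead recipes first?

Reply: Running out of reducing power is a common fear, but your isopropanol is in roughly fiftyfold excess for regenerating NADH. My hesitation is over trusting a formulation because it passes an easy test. Preparations of unequal ability can reach the same plateau on a fast reaction, so an ingredient that matters on a hard one appears to make no difference.

Acetophenone is that easy test, and the ingredient is the ion that crosslinks our alginate. Going straight ahead could leave a good deal of your expensive ketone needlessly unreduced.

Please take the second route, with zinc as the leading candidate. On sluggish ketones, fresh zinc beads of this yeast can outperform calcium beads by as much as tens of percentage points. Neither a long soak in zinc chloride nor a piperazine group rules that out. The reductase is a zinc enzyme, which may be the explanation, but this is untested and the gain varies with the substrate. Calcium's advantage lies in extended reuse, which you don't need.

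We would divide one slurry between chilled 2% w/v zinc chloride and calcium chloride, cure for 12 hours, and wash three times in 50 mM Tris, pH 7.5. Each vial would get 0.3 g beads per mL at 30 °C. Send enough ketone for samples at 2, 4, 8 and 24 hours, and we will check enantiomeric excess before scaling up the better batch.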